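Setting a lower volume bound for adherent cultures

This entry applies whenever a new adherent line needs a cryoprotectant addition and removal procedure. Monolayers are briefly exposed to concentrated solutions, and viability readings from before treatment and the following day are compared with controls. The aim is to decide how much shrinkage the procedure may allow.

Testing only sucrose is customary, but sugar does not necessarily isolate volume effects. It can damage endothelial monolayers more than nominally equivalent NaCl.

1. Prepare both solutes in one buffer at 500 to 4000 mOsm/kg, because a lone series hides solute dependence.
2. Verify matching by osmometry, because concentrated sucrose is nonideal.
3. Expose them together for 15 minutes and compare 24-hour yields. Do this for every line, since experience elsewhere is inconsistent.
4. Stay below the earlier decline, so that both curves support your limit.
5. Divide isotonic osmolality by that limit, because relative osmotically active volume varies inversely with osmolality.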